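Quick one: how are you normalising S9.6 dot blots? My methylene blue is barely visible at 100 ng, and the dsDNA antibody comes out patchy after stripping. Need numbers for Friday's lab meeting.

I'd skip stripping and normalise to dsDNA antibody on a duplicate membrane. Stripping is the likely cause of your patchiness, and methylene blue is often too faint to quantify at 100 ng, so neither suggests a problem with your samples.

Measure the DNA by Qubit, bring all samples to the same concentration and make a twofold series, say 200, 100, 50 and 25 ng in 2 µl each. Digest viscous DNA with restriction enzymes first so that it pipettes evenly. Spot two positively charged nylon membranes from the same tubes, in duplicate, including RNase H-treated and mock-treated controls. Air dry, UV crosslink at 120 mJ/cm² and block for an hour in 5% milk in TBST. Probe one with S9.6 at about 1:1,000 and the other with anti-dsDNA, starting around 1:5,000 depending on the supplier, overnight at 4°C. Spotting by Wednesday leaves Thursday for imaging, and a spare pair of membranes is cheap insurance.

Use unsaturated exposures, measure each dot with the same size circle in Fiji and subtract local background. Divide S9.6 by dsDNA, using only amounts where both signals scale with loading, then express that relative to the control on the same membrane. The dsDNA signal often plateaus first, so it may need a further dilution of all samples. If much S9.6 signal survives RNase H, treat with RNase III, because the antibody also binds double-stranded RNA.

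If you need a loading control on the same membrane, spot 500 ng to 1 µg and use methylene blue, provided S9.6 is still linear there. SYBR Gold on a duplicate is more sensitive when DNA is scarce, though membrane background can be high.

If you can't rerun before Friday, report your existing S9.6 signal per nanogram loaded, relative to control, and call it preliminary. That is more defensible than dividing by a patchy blot. Show individual biological replicates, and go easy on differences below about 1.5-fold.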